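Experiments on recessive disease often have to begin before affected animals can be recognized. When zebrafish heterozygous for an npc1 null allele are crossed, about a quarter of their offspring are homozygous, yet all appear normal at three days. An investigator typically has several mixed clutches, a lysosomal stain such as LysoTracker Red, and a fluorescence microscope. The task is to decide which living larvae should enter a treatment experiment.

Dye retention provides the distinction. Uptake alone is a poor guide, since newly stained homozygotes only slightly outshine their more numerous siblings. Normal animals chosen in error may later be mistaken for cures. During washout, however, sibling olfactory placodes grow dim while mutant placodes remain conspicuous for hours.

Larvae are rinsed twice, exposed to 1 µM LysoTracker Red for one hour in darkness, and rinsed three times. They then spend **two hours in dye-free egg water**, unlit and at 28.5°C. Rapid washing cannot replace this period. The placodes are scored under 0.16 mg/ml tricaine, and larvae that are still bright are rinsed and kept. Wild types stained in parallel must have faded first. If they have not, washout continues in fresh water.

The selected group should consist almost entirely of homozygotes, although the supporting evidence is slight and the proportion missed is unknown. Each laboratory should genotype bright and dim larvae to confirm its timing. Other ages, weaker alleles and other lysosomal mutants require their own validation.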